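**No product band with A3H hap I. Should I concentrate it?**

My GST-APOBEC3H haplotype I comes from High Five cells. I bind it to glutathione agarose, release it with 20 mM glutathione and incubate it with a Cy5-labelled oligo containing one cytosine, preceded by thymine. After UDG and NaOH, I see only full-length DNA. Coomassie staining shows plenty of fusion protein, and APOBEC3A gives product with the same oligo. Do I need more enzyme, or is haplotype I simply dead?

**Best answer**

A blank lane from eluted, insect-made GST-A3H haplotype I can come from protein that was clearly active while bound to the resin. Your gel therefore cannot tell you that the enzyme is dead, and concentrating the eluate may just give you more inactive protein. Put the DNA directly onto freshly loaded beads instead.

Have everything ready before you lyse, since beads parked at 4°C lose activity too. After binding, wash the agarose with cold PBS containing 250 mM NaCl and 1% Triton X-100, and then wash again without Triton. Skip the glutathione. Suspend the settled resin in an equal volume of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.

For a first attempt, pipette 18 µL per tube right away, using a wide-bore tip and remixing between tubes. Add 2 µL of 1 µM Cy5 oligo and shake for two hours at 37°C so that nothing settles. Spin down, give the supernatant your usual UDG and NaOH treatments, and resolve it on a denaturing gel. Using background-corrected bands, divide product by the sum of product and uncut substrate.

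Run three controls. Beads bearing the E56A catalytic mutant should be blank, as should a tube without UDG. A uracil oligo exposed to beads should be recovered and cut. For a weak band, increase the resin or prepare it fresher, and test RNase A in a separate tube because RNA can inhibit A3H.

Nobody has established why the activity disappears, and the observation covers just one construct, so faster handling or RNase is no assured fix for eluates. To see whether it happens in your hands, split a batch and compare equal amounts of bound and released protein. If you eventually need soluble enzyme for kinetics, try Strep-tagged haplotype I from human cells, eluted with desthiobiotin.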